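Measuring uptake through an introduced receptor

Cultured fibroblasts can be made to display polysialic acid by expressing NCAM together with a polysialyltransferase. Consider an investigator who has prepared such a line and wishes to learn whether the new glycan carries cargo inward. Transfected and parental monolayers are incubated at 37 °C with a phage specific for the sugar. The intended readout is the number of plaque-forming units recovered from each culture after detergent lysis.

Adding a receptor increases attachment whether or not it increases entry, and a plaque does not reveal where its founding particle lay. External phage must therefore be removed first. Harsh treatments are poorly suited to this task because capsids are often more durable than cells. Acid can deform the monolayer while leaving phage bound, and proteolysis destroys only part of the infectivity.

Receptor competition avoids the need to kill the phage. Rinsed cultures receive medium containing 1 mg/mL soluble polysialic acid for three periods of five minutes at 37 °C, renewed each time. Five PBS washes carry off the released particles. The cells are then detached, washed twice and lysed, while duplicates undergo everything except lysis. Internal infectious phage is the lysed titer less the duplicate's titer, provided the latter is comparatively small. A high duplicate calls for further competition.

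Experience with the technique is limited to one phage in neuroblastoma cells. In fibroblasts, one should confirm that fluorescent phage disappears from the membrane but remains visible in vesicles.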